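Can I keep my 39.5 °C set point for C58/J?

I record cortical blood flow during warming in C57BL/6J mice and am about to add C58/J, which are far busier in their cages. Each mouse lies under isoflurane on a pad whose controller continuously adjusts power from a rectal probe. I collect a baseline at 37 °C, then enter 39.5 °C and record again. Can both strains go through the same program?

Yes, use the same program. Strain becomes a problem when awake mice sit in air held at a fixed temperature. The air needed for a given body temperature can then differ by roughly 5 °C, so an unfamiliar strain must be brought up from a much cooler setting.

Your controller reads the animal's rectal temperature, so the number you enter is already the body temperature you want. A mouse producing more heat simply receives less from the pad. Secure the probe as usual, wait for a steady 39.5 °C, and record.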